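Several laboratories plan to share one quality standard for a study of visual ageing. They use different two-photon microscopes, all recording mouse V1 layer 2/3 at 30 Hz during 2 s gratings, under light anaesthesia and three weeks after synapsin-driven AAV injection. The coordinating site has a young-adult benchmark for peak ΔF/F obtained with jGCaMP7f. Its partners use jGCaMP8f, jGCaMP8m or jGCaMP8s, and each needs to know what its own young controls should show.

A recorded peak is the largest sample of a signal built from overlapping spike transients. It therefore depends on single-spike size, build-up and frame timing.

For transients with amplitude a and decay constant τ, regular firing at rate r gives, assuming linear summation, a peak of a/[1 − exp(−1/(rτ))]. A shorter τ can thus outweigh a larger a. A frame arriving a time t after the peak then retains only exp(−t/τ) of it, and at 30 Hz that delay can reach 33 ms.

Real indicators are nonlinear, so the conversion must come from measurements at a matching stimulus and frame rate:

new benchmark = old benchmark × (new indicator's factor / old indicator's factor)

For the 75th percentile of peaks in this protocol, use 1 for jGCaMP7f and roughly 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. Single-spike sensitivity would wrongly predict increases for all three.

These factors rest on limited data, so each site should match the analysis and derive limits from its own healthy animals. The shares due to sampling and build-up are unknown, so faster scanning may not remove the differences.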